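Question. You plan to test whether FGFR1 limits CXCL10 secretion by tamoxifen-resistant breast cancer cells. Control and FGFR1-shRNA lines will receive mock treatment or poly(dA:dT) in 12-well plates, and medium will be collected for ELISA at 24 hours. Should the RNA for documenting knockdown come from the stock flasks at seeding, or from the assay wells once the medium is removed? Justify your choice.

Model answer. Sampling the flasks verifies a manipulation in one cell state, while the conclusion concerns another. If treatment undoes the manipulation, the groups grow alike during the assay and a real effect can be hidden. Here, returning FGFR1 could bring the two CXCL10 readings together, and we might wrongly decide that it has no role.

Use the assay wells. For unknown reasons, poly(dA:dT) can partly or fully restore an shRNA-silenced transcript within 24 hours, even when its level in control cells is unchanged. The evidence is limited to mRNA and one hairpin, so measure rather than assume. Quantify FGFR1 in all four groups, and express knockdown relative to control separately for mock and stimulated wells. If the stimulated ratio approaches 1, call equal secretion inconclusive and repeat with an FGFR1 knockout.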